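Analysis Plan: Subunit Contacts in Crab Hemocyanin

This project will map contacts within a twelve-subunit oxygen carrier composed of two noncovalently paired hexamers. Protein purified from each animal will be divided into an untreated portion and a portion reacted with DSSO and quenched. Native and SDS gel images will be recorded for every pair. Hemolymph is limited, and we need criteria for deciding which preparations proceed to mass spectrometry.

New hexamer bands will prompt size-exclusion chromatography before any exclusion, since electrophoresis can separate modified assemblies that persist in solution. Paired portions will be run at equal concentrations in physiological saline on one column resolving six, twelve and twenty-four subunits. Well-separated fractions matching the untreated dodecamer will be digested regardless of gel appearance. Because dissociation could also be genuine, preparations yielding insufficient dodecamer will be excluded. Poor linking between hexamers will not count as reaction failure, as their contact may be narrow or lack lysines.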